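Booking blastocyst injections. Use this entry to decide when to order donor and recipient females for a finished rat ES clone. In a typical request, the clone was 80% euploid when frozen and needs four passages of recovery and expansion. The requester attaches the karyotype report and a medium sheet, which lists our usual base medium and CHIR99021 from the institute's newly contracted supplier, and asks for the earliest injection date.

That karyotype predates the supplier change. A different CHIR99021 can double aneuploidy within about three passages, although how commonly is unknown.

1. Keep the clone frozen or in the proven inhibitor, because switching back will not restore lost chromosomes.
2. Split a spare vial between both products for at least three passages, to isolate the supplier's effect.
3. Karyotype about 55 metaphases each, because affected cultures look healthy.
4. Approve the product only if euploidy meets our threshold and the difference's confidence interval excludes an unacceptable fall, because aneuploidy reduces germline transmission.
5. Book afterwards, allowing time for a final karyotype.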